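Identical conditions favour whichever candidate happens to work best near them. Consider an antibody that blocks the human cell-death protein BAK after incubation on ice. It seems useless against mouse BAK, which it binds more slowly, perhaps because a loop obstructs the site. Given a warm incubation first, it blocks that version too. The successful human control proves that the antibody is sound, but says nothing about whether ice suits the other target.

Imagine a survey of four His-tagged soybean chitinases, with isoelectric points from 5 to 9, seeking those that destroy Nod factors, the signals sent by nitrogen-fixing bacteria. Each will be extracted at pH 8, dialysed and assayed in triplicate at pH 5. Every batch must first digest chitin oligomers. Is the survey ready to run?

The standard buffers are this survey's ice bucket, and chitin is its human control. An enzyme could pass that check and still be wrongly struck from the list. One basic plant chitinase does just this, possibly because the assay is too acidic or the protein is unstable near its isoelectric point. For soybean it remains a suspicion, strongest for the basic proteins.

Add a second trial before calling any of them inactive. The antibody needs only warming, but here extraction, handling and assay should change together. Extract well away from each isoelectric point, using pH 7.5 for values near 9. Mix the eluate straight away with an equal volume of glycerol and adjust to pH 7.0. Replace dialysis with strong dilution to lower the imidazole, and test the fresh enzyme on Nod factor in pH 7.0 phosphate for 12 hours at 37 °C.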